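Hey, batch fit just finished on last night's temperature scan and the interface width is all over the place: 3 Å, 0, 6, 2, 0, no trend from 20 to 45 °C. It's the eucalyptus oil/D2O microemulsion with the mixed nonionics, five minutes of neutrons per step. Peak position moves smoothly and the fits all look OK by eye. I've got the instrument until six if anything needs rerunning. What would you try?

Most likely your sample is fine and the data just don't constrain the width. A few ångströms only matter at high q, where the signal is sinking into the incoherent background from the oil and surfactant, so width, background and Porod amplitude trade off. The zeros are probably the fit hitting its lower bound, and the smoothly moving peak is reassuring.

First, spend ten minutes plotting fitted width against fitted background. If they move together, that's your answer. You can also fix the width at 0, 3 and 6 Å for one run and see whether chi-squared cares. Then fit the whole scan with one shared width and a shared or gently varying background, leaving the peak parameters and area free. Look at the residuals or a plot of q⁴(I − background), since log plots hide bad tails.

Meanwhile, use the beam for high-q runs at 20, 32 and 45 °C. Go to the shortest detector distance, reaching 0.5 Å⁻¹ or beyond if possible, and count for about 30 minutes each with a transmission, after 10 to 15 minutes of equilibration. Reaching the flat background matters more than extra counts over the same range. Do 20 °C last as a check against last night, since eucalyptus oil is volatile, and look at the fill level and for a meniscus first. Leave time for an empty cell at the same setting.

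If the raw high-q levels themselves jump between steps, check the transmissions and monitor normalisation, and look for a bubble or condensation. If the data overlay but the answers depend on starting values, seed every fit from the same good solution.

Should the width still wander, fix it at the shared value, or an assumed 3 Å, and quote how much the area changes between 0 and 6 Å. Your spacings will stand either way, and I wouldn't repeat the whole scan.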